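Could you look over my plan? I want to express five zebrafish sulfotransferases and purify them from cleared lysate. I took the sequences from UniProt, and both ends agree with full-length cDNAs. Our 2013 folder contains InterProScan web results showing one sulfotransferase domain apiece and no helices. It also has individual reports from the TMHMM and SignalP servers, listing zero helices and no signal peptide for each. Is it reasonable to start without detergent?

The individual TMHMM and SignalP reports are what settle this, because they show that both predictors actually examined your proteins.

Around 2013, online InterProScan could leave out transmembrane results for sequences identical to UniProt entries, apparently owing to licensing. When that output is the only evidence, a missing helix means nothing until someone forces a new calculation or runs the predictor directly. You already have the direct runs, and the standalone programs are not implicated. Your cDNA comparison also makes a missing terminal anchor unlikely. I would go ahead as follows.

1. Record all five as predicted soluble, citing the standalone reports for topology and InterProScan for the domains.
2. Clone the complete, unaltered coding sequences with your usual affinity tag, since there is no predicted anchor or signal peptide to remove.
3. Express at small scale and lyse in detergent-free buffer.
4. Compare supernatant and pellet on a gel before scaling up, because even a protein without an anchor can misfold or aggregate.

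You have no reason to repeat the predictions first.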